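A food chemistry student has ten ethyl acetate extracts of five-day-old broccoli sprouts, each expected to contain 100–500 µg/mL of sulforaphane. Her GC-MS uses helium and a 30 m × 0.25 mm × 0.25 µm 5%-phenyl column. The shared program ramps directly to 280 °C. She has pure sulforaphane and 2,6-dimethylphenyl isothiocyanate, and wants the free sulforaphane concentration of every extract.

Question 1. Which settings should she choose, and which matters most?

The oven matters most. Sulforaphane spends minutes in the column, where heat can convert it to 3-butenyl isothiocyanate (3-BITC), however cool the inlet is. With helium at 1.5 mL/min, she should hold 60 °C for 1 minute, heat at 10 °C/min to 150 °C and wait 14 minutes, extending this until sulforaphane has completely eluted. She can then heat at 20 °C/min to 280 °C and hold for 10 minutes.

The inlet belongs at 225 °C with a 20:1 split, which keeps loss there below 1%. Splitless injection would lose about a fifth. The transfer line can remain at 250–290 °C.

Question 2. How can she tell whether the analyte survives?

She should run pure sulforaphane in full scan and display m/z 113 for the entire chromatogram. A sharp, early 3-BITC peak points to the inlet and calls for more split or a cooler inlet. A hump or lifted baseline ahead of sulforaphane, with the 3-BITC spectrum, points to the column and calls for cooler elution. Measuring only the early peak misses that loss. Once no hump remains, she calculates from the peak areas:

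Degradation (%) = 100 × A(3-BITC) / [A(3-BITC) + A(sulforaphane)]

Her target is below 1%.

Question 3. How should she quantify the extracts, and within what limits?

She should add equal concentrations of 2,6-dimethylphenyl isothiocyanate to extracts and calibrators spanning her range, then read concentrations from the area ratios. Levels below roughly 25 µg/mL need LC-MS/MS. Protein-bound sulforaphane and unhydrolyzed glucoraphanin go unmeasured.

These conditions are not fully validated, and the size of column loss is uncertain. Shorter columns or quicker runs may lose less. Before adopting a faster program, she should check it against the 150 °C hold for both the hump and the response relative to the internal standard.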